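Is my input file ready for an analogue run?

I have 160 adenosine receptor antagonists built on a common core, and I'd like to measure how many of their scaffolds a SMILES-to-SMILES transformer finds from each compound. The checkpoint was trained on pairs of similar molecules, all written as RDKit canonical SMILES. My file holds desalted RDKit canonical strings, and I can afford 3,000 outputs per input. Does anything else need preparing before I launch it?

Your file is fine, so go ahead.

Extra preparation pays when a model was trained on randomised, aligned pairs. Those models appear to hold on to the opening of the input and make changes further along, which is a reason to put the shared core at the front. Your checkpoint saw only canonical strings. Rearranging yours would hand it atom orders unlike those it learned from, and could reduce recovery. Canonical input is the appropriate choice, ideally with the same handling of charges and stereochemistry used in training.

Generate your 3,000 outputs per compound, remove invalid molecules and duplicates, and extract Bemis–Murcko scaffolds from both the outputs and the known antagonists. For each input, divide the number of distinct known scaffolds recovered by the number known, leaving that input's own scaffold out of both counts. Average those fractions over the 160 inputs. Give the recovery pooled across all inputs as a separate figure, and state your output budget and decoding settings, because they affect how much you find.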